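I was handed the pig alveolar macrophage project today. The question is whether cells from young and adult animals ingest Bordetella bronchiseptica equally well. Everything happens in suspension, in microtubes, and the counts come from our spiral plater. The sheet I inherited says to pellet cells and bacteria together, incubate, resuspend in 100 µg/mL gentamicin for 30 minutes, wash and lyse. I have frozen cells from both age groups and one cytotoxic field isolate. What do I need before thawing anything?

Ordinarily I would trust that enteric dose, but outside survivors could swamp a signal of perhaps one bacterium per ten thousand added. I may need nearer 1 mg/mL, though that is unproven for this isolate.

I'll give the complete inoculum 0.25–2 mg/mL for 30 minutes in macrophage-free tubes, wash, and keep the lowest dose that reliably leaves nothing growing. I must spread those samples whole, because the spiral plater's small aliquot could miss survivors.

I'll also stop pelleting cells with bacteria at infection, since injured macrophages admit the drug and understate ingestion.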